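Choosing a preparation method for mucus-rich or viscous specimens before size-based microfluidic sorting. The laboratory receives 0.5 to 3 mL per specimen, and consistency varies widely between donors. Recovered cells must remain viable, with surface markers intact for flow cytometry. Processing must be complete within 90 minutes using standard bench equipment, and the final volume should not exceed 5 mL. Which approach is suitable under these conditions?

Use a mild dithiothreitol (DTT) treatment, followed by straining and a wash. This loosens mucus and removes the polymers that disturb focusing, which dilution alone cannot reliably achieve within 5 mL.

Add four volumes of fresh 0.1% DTT in calcium-free PBS and rock for 15 minutes at room temperature, allowing another 10 minutes for stubborn specimens. Dilute to 40 to 50 mL, pass through 70 and 40 µm strainers, and centrifuge at 300 to 400 g for 10 minutes. Wash once more, then resuspend in 2 to 5 mL of PBS with 0.5% BSA. This takes about an hour. The suspension should drip from a pipette without forming a thread.

DTT can alter some epitopes, so first check the antibody panel on treated and untreated blood leukocytes. If an essential marker suffers, use gentle mechanical dispersion in PBS with repeated washes, accepting a lower yield.

Enzymes are better when mucin is not the main source of viscosity. For purulent specimens, add DNase I at about 100 µg/mL for 15 minutes after washing out the DTT, in EDTA-free buffer containing magnesium and calcium. For synovial fluid, replace DTT with hyaluronidase. Avoid broad proteases, which strip surface markers.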